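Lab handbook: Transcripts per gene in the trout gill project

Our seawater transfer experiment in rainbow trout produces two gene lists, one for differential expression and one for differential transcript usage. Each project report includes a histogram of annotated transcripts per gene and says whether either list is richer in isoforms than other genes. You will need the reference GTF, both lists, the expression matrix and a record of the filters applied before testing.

Do not start by averaging. Automated annotations may keep only so many transcripts per gene, in which case the top count means "this many or more". Ensembl's Atlantic salmon annotation (release 112) stops at ten, apparently for technical reasons, though that is unconfirmed. Our reference needs its own check at every release.

1. Tabulate distinct transcripts per gene across the whole, unfiltered GTF. A subset can hide where the distribution ends.

2. Examine the highest values, because they decide the rest of the analysis. An abrupt stop at a low or round number suggests a cap, especially if genes accumulate there. Look those genes up in long reads or an independent annotation, if available. If the tail fades into a few isolated high counts, skip the ceiling handling below.

3. Finish the histogram at the ceiling and label that bar as possibly including higher counts, so nobody reads it as exact.

4. Give the fraction of each list at the ceiling. A mean falls short by that fraction multiplied by the average number of transcripts those genes lost, which the GTF cannot tell you. Isoform-rich lists lose most, so differences usually look too small.

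5. Remove ceiling genes from both lists and the background before taking means, and state that the means cover only genes below the ceiling. This removes ambiguous values, but it lowers the means further and has not been shown to reduce bias. Leave the genes in the expression analyses.

6. Draw each background from genes that passed the same filters as its list. Usage testing requires at least two isoforms, so single-transcript genes would create a gap by themselves.

7. Run a permutation Wilcoxon test, shuffling labels within expression strata so that similarly expressed genes are compared. Do this without the ceiling genes, then with them tied at the top. If the conclusions disagree, report that the finding depends on uncertain counts.

Always write "annotated isoforms", since the file does not establish what a gill really produces.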